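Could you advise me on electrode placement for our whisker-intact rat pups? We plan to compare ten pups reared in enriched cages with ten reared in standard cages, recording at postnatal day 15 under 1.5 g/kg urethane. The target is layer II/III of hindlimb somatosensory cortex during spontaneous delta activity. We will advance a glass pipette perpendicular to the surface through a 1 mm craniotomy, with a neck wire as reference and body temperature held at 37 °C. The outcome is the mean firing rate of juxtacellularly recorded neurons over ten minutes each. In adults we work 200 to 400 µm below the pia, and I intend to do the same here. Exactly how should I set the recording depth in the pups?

Our first worry would be that an adult depth puts us in the wrong layer of a smaller brain, where layer IV or V cells could give perfectly convincing delta-locked firing. By day 15, though, the layers are established and the cortex is approaching adult thickness. We would expect layer I to end around 100 to 150 µm and layer IV to begin somewhere near 450 to 550 µm. Our window fits between them, and scaling it by brain weight would push us toward layer I.

Could enrichment thicken the cortex, so that equal depths sample different cells and mimic a rate difference? It might, but a shift of, say, 5% at our deepest point is only 0.05 × 400 = 20 µm, which should leave us in the same layers.

What about the manipulator reading itself? We are entering perpendicularly, so we need no angle correction, and the small craniotomy limits bulging. Dimpling or zeroing on surface fluid could still leave us shallower than we think, so zero has to mean the pia itself.

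We could also lose a real difference by finding cells only through their spikes, because many superficial neurons are nearly silent under urethane. Changing depth would not fix that, but advancing by pipette resistance, as is usual for juxtacellular work, limits it.

So let's keep 200 to 400 µm below the pia in both groups. We open the dura, zero at visually confirmed pial contact for each penetration, let any dimple relax, and advance in steps of about 2 µm, logging each cell's depth. We can be fairly confident that nearly all cells will lie in layer II/III, with least certainty at the deep end. As our one precaution, we should label a cell near 400 µm in the first couple of pups from each group and confirm that it lies above layer IV.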